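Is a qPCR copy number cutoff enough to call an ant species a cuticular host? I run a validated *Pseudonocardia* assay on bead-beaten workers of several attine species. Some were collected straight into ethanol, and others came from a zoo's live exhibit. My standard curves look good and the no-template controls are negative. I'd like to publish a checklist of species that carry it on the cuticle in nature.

No cutoff can do that, because qPCR counts copies without showing where they sat or when they arrived. Several attine lineages house *Pseudonocardia* in the gut, so even your wild workers could amplify strongly with none on the cuticle. The zoo ants may also have been colonized in the exhibit. Long retention of native strains in *Acromyrmex* offers no assurance for other ants, and acquisition rates are unknown.

List your current positives as unknown for natural cuticular carriage. Then take intact field-preserved ants, both newly emerged workers and foragers, from several nests per species. Assay dissected propleural plates and guts separately, alongside extraction blanks and a known wild carrier. Sample blooms elsewhere on the body too, particularly in *Apterostigma*.

Call a species a host when its wild cuticles amplify consistently. When enough wild cuticles are negative, record absence for that population and body site, even if zoo ants amplify. With n independent nests all negative and reliable detection, the 95% upper limit on prevalence is 1 − 0.05^(1/n). Five negative nests still allow about 45%, so print the limit beside each absence.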